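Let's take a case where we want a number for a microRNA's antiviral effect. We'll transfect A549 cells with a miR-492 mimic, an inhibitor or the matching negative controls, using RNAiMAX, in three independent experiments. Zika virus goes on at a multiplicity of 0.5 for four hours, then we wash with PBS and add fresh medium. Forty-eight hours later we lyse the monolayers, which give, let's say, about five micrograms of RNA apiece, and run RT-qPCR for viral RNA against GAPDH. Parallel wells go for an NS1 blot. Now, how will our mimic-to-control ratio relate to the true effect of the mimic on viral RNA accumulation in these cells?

The RT-qPCR responds to any Zika RNA containing the amplicon, whether newly made or left over from the inoculum. Some input will survive a PBS wash, setting a floor that could make strong inhibition look weaker. However, A549 cells support vigorous Zika replication, and 48 hours after infection at a multiplicity of 0.5, new RNA should exceed retained input by roughly a hundredfold or more. Even a residue equal to 1% of the control signal would only move a true ratio of 0.25 to about 0.26. It would matter only if replication were almost abolished.

The ratio also responds to GAPDH. Simple cell loss largely cancels on normalisation, and similar yields of about five micrograms argue against substantial differential toxicity. To hide a twofold antiviral effect, the mimic would have to halve GAPDH per unit of RNA. Nothing given suggests this, and it would show as a shift of about one cycle at equal RNA input.

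If miR-492 had no antiviral activity, could the signal still fall? Lipid and RNA duplexes can alter infection or stimulate interferon, but short commercial mimics are generally weak stimulants, and the matched control receives the same lipid and chemistry. An inactive mimic should therefore give a ratio near one, with unchanged NS1.

The mimic-to-control ratio should thus be a fair estimate of the true effect on viral RNA accumulation in these cultures, within experimental error. A ratio of 0.3 means about 70% less cell-associated viral RNA at 48 hours, including any effect on spread through the monolayer. NS1 should move in the same direction, though not necessarily by the same factor. The inhibitor need not give the opposite result if endogenous miR-492 is scarce.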